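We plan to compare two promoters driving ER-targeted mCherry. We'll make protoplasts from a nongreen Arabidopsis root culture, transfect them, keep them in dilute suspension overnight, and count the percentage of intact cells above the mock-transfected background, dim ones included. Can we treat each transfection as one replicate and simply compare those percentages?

Chlorophyll would be the usual concern in the red channel, but your culture isn't green. Counting dim cells among bright ones does resemble cases in which a product turns up away from its origin, as H19 RNA does when it collects far from its gene, possibly by migrating.

That error requires a route. In intact roots, ER-mCherry constructs can yield free mCherry that travels through plasmodesmata, giving neighbours a nuclear and cytoplasmic glow that passes for weak expression. Your cells lose those connections before they ever receive the DNA, so any free mCherry stays in the cell that made it.

Go ahead and count the dim cells as expressing. Take one percentage per transfection, run both promoters on each of several independent protoplast preparations, and compare them in pairs.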